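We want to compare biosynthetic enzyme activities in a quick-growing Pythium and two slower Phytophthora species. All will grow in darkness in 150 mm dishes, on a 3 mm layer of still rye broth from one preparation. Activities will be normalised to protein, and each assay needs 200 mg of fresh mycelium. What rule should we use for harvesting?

The usual concern is variation between rye batches, but your single preparation removes that.

I'd look instead at demand rising against a supply that is never topped up. Cells can have sugar to hand and still lack what they need for synthesis. Fibroblasts given labelled galactose reportedly make less labelled lipid when glucose is cut, probably because galactose alone supports them poorly. Your mats could likewise have sugar but lack nitrogen, especially if you wait for 200 mg per dish. Activities lowered or induced by starvation would then be recorded as species traits.

Make residual free amino acids your rule. Expect about half to be gone at just 20% coverage, and don't trust weight gain, which continues after they're exhausted. Pilot each species, remembering that Pythium can go from half to almost nothing in a day. Filter and deproteinize the broth, then run it on an amino acid analyzer beside an uninoculated sample. Harvest with roughly half or more remaining, verify each dish, and pool small mats to make up the weight.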